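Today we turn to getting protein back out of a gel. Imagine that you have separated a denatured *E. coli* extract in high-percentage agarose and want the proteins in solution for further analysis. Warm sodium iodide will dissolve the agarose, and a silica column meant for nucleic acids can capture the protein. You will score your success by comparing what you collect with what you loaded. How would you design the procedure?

Put a thiol reductant in the buffer that dissolves the gel. Either 1% β-mercaptoethanol or 1% DTT will substantially raise your yield. Take one volume of gel, add ten volumes of 7.5 M sodium iodide and four of 3.75 M sodium chloride, include the reductant, and heat. Load the column, rinse with absolute ethanol, and elute with 0.1% SDS in 20 mM Tris-HCl at pH 8.0.

Why does the thiol deserve such attention? Leave it out and you recover little, so your instinct will be to make the protein bind more tightly. Yet there is hardly any in the flow-through for tighter binding to save. The reductant improves yield without changing that fraction, which suggests that the missing protein was binding and failing to come off.

The whole procedure returns roughly 70–85% of a typical protein, with small proteins doing less well. You would need a side-by-side comparison before trusting reductant added at a later stage. So when flow-through, rinse and eluate all look empty, add reductant to the dissolving buffer first.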